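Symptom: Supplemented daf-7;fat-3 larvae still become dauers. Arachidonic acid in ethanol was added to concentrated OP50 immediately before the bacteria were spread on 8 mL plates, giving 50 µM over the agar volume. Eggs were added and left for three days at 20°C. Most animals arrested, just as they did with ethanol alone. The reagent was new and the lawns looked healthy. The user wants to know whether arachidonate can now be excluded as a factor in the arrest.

Remedy: Repeat with methyl arachidonate before excluding anything. When added to food at seeding, the free acid can leave dauer formation unchanged at a dose where the ester reduces it. Easier passage through membranes is the presumed reason, but is unproven. Switching to the sodium salt probably will not help, because in buffer it becomes the same species as the acid.

1. Dissolve high-purity methyl arachidonate in ethanol at 31.9 mg/mL (100 mM), and freeze it under inert gas.
2. Calculate stock volume as target concentration × agar volume ÷ stock concentration. For 50 µM in 8 mL, mix 4 µL into the bacteria just before spreading.
3. Prepare free-acid and ethanol plates in parallel. Keep cholesterol at 13 µM, since a large excess partly rescues.
4. Add 80–100 eggs and count dauers after 72 hours at 20°C. Rescue may be incomplete.

If the ester also fails, confirm that 90 nM Δ7-dafachronic acid prevents arrest, and check delivery by measuring arachidonate or its products in washed worms.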